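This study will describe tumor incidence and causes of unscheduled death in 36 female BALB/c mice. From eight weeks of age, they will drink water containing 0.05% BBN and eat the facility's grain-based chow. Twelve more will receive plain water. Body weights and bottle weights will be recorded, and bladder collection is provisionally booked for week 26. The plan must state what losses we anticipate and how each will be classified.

Treat invasive urothelial carcinoma of the renal pelvis or ureter as the leading explanation for weight loss or death, and bring collection forward to about week 17. In this strain and sex, close to nine in ten evaluable mice can be expected to have upper tract cancer by weeks 17–20, while fewer than one in five have bladder cancer. Perhaps a third may die early. Bladder slides alone would make those deaths look like toxicity.

Staff will check weight, posture, and urine for blood from the first month. Every necropsy, scheduled or otherwise, will include both kidneys, both full ureters, and the bladder, sectioned however normal they appear. A loss will be coded as probably due to upper tract cancer when histology shows invasion there and drinking was maintained. Other losses will be investigated further.

Incidence will be given by site, with unexamined animals counted first as negative and then as positive. We will record and retain one chow, because diet can change where tumors form. These expectations have a narrow evidence base, and the cause of early death is inferred, so a local pilot will come first.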